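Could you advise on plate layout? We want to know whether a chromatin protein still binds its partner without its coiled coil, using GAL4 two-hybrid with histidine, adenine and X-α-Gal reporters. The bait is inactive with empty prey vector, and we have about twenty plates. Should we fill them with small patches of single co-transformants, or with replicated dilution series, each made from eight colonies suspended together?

Most people would ask first about autoactivation, but your bait is silent with empty vector. The choice really turns on whether you merge individuals before measuring them. Once they're merged, a big change in some can pass for a negligible change in all. Immunologists see this in inflamed lungs, where a steady dendritic cell total can conceal the loss of one subset as another expands.

Your suspension is such a total, though its other members would merely be inactive. A real interaction sometimes activates reporters in only 5–20% of co-transformants, for reasons that aren't established. At 10%, about four in ten of your suspensions would lack a responder, and the rest might grow poorly. You could wrongly declare the coiled coil essential.

Go with single patches. Test 100 colonies each for the intact protein, the deletion and the empty-vector controls, duplicating them on medium that selects only for the plasmids. After three to five days, divide the blue, growing patches by the viable ones. Repeat any excess over controls with an independent transformation, and confirm a low fraction by pull-down.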